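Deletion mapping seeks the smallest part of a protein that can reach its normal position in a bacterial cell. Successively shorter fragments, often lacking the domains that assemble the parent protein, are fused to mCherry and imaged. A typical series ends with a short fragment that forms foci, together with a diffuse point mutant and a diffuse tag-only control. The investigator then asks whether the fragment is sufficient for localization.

These controls establish only that the sequence is necessary. Limited evidence suggests that mCherry can pair weakly and replace a deleted dimerization domain. To test sufficiency, fuse the fragment to monomeric superfolder GFP (V206K) and to two dimerizing variants (V206A and N149Y), matching linkers, tagged ends and protein levels. Foci with the monomeric tag show that no added dimerizer is needed. Foci with only the dimerizing tags, provided the free tags are diffuse, mean that the fragment is sufficient when dimerized. Images of mCherry alone cannot distinguish these outcomes.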